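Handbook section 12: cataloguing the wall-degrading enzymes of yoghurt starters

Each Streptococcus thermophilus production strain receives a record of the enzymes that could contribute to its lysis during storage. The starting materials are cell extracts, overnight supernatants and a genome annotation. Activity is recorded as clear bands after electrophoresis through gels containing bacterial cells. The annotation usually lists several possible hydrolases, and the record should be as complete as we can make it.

Most people first embed wild-type cells or commercial Micrococcus. The former may stay intact after limited cutting, and the latter may not suit the enzyme.

1. Obtain a poorly cross-linked derivative of the starter itself, because a looser mesh should clear after fewer cuts. Verify an increased proportion of muropeptide monomers.
2. Harvest it around OD600 0.3, when walls may be more digestible, then wash and autoclave.
3. Strip half with trichloroacetic acid and rewash. Cast each half separately at 0.2% weight/volume, since losing wall polymers can either abolish or improve digestion.
4. Prepare wild-type gels identically. The benefit is known for only one enterococcal enzyme and needs checking in starters.
5. Run extracts and 20 µL of supernatant to cover bound and released enzymes.
6. Allow refolding and digestion for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton. Reveal clearing with 1% methylene blue in 0.01% potassium hydroxide.
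7. Assign bands by mass spectrometry, deletion and complementation, because proteins comigrate. List other candidates as undetected, since some never refold.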